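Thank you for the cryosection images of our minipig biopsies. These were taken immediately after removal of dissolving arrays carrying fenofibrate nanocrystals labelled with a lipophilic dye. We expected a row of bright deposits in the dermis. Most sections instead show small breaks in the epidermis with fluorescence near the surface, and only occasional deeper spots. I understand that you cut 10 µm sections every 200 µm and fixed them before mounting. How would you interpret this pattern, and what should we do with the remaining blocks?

Most likely, the tips either inserted shallowly or came out with the patch before detaching. Tips rich in poorly soluble drug can take days to dissolve in live minipig skin. Our processing could also understate delivery. We sampled only 5% of the tissue, so could easily miss narrow tips, and fixation or mounting may have leached or moved the dye.

With the remaining blocks, we should:

- Cut one serially through a full needle row and image immediately, unfixed and dry. Deep deposits along most tracks would show that we missed or lost them. Deep, empty tracks would suggest withdrawn tips.
- Fix, mount and reimage those sections to test for dye loss.
- Section another parallel to the surface, counting deposits against depth.
- Reserve one for depth-wise HPLC of fenofibrate and fenofibric acid, since dye can separate from crystals.

Inspect and assay any used arrays too. If deposits remain shallow, trial firmer application on taut excised skin. If tips persist, pilot 24, 48 and 72 hours of wear in live animals, since excised skin can dissolve them much faster.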